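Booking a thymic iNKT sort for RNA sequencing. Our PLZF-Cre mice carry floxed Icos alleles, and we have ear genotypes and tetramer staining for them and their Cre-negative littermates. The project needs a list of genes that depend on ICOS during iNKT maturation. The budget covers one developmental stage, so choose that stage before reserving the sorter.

1. Stain a pilot for ICOS at stages 0 to 3, and quantify excision in sorted cells from each. PLZF turns on early, but deletion can be rare at stage 0 and unfinished at stage 3.
2. Calculate the protein remaining in deleted cells from fluorescence intensities: (deleted − background) / (stage-matched control − background). This matters most, because protein outlasts its gene. Without an allele reporter, staining includes escapees, so genotype bright and dim fractions separately.
3. Compare deleted fractions across stages within each mouse. A fall suggests selection for escapees, whereas a rise suggests continuing, tolerated deletion.
4. Sequence the earliest stage at which most cells lack protein and downstream signalling is reduced. Choosing by promoter onset risks comparing two populations that both have ICOS.
5. Include germline knockouts, and validate an earlier driver if no stage qualifies. Even Il2rb, whose germline loss severely depletes iNKT cells, can give normal populations with PLZF-Cre.

That precedent rests on one floxed allele, so let the pilot decide for Icos. An unchanged transcriptome shows only tolerance of the loss achieved.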